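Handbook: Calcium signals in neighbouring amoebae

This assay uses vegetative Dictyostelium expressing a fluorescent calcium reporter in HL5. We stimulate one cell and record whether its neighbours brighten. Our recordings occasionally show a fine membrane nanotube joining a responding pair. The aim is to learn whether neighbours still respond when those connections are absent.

1. Remove tubes with 50 µM cytochalasin D. Latrunculin, the familiar mammalian choice, backfires in Dictyostelium: 10 µM latrunculin B makes tubes roughly 25 times commoner, perhaps through microtubule support, and 5 µM latrunculin A also permits them.
2. Run three companion dishes containing vehicle, 10 µM latrunculin B, and both drugs, with equal DMSO throughout. Natural tubes are scarce, so suppressing induced ones is the convincing test.
3. Incubate for 20–60 minutes at 22 °C and record without rinsing, since drug effects can reverse.
4. Take live z-stacks at 0.2–0.5 µm intervals, because fixative breaks tubes. Score raised connections in brightfield, as actin labels can become patchy.
5. Examine about 1,000 cells per condition across three independent experiments. The supporting evidence is limited, so confirm that tubes abound with latrunculin alone and essentially vanish wherever cytochalasin is present.
6. Subtract the responding fraction in cytochalasin from that in vehicle. Call the difference cytochalasin-sensitive, because the drug affects more than tubes, and check that the stimulated cell itself still responds.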